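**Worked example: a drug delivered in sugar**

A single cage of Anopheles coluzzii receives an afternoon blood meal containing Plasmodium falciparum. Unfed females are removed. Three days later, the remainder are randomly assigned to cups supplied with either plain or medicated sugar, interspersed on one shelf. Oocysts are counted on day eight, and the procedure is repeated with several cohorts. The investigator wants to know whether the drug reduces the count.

The groups can be compared directly. Lighting biases such assays when one group is darker from shortly before the meal until the next morning, since that raises infection even with matched feeding times and similar meals. These females spent that whole period in one cage and were randomised afterwards, so their light history cannot systematically favour either treatment. Calculate efficacy as 100 × (1 − treated mean/control mean), and estimate its uncertainty with a negative binomial model that has feed and cup as random effects. No adjustment for lighting is required.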